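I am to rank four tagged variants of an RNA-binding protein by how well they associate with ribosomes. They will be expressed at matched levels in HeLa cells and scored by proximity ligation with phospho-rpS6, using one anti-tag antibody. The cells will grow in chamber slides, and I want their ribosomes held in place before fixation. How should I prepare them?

Whatever holds the ribosomes will be acting on live cells just before I judge their normal behaviour. Cells react to our tools, and the reaction can suppress what we came to measure. Primary blood vessel cells, for instance, express introduced plasmids poorly, probably because foreign DNA sets off their immune defences.

My intrusion would be the elongation inhibitor. If it drives a good binder off ribosomes, I could rank that variant alongside a defective one. The evidence covers only one protein, but emetine, or an hour of cycloheximide at 200 µg/ml, can cut the signal. Both bring eIF2α phosphorylation, which marks initiation arrest, so they probably change the translation I want to capture.

I won't choose by strength or irreversibility, then. I'll give 100 µg/ml cycloheximide for 15 minutes at 37 °C and fix promptly. Each variant gets a vehicle arm and a blot for phosphorylated and total eIF2α. If dots fall or phosphorylation rises, I'll shorten, reduce or omit the treatment before ranking anything.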